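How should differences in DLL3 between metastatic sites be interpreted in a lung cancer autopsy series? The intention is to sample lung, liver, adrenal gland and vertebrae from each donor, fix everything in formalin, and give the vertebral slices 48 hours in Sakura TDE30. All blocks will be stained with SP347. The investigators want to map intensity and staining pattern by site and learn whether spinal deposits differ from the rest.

A quick reading could attribute fainter or more membranous vertebral staining to biology when acid might explain it. Two days of TDE30 diminishes true signal in cell blocks. It can also make negative cells stain at the membrane, although this has been noted in just one line, without measurement. Neither effect is confirmed in bone.

Decalcify in Kristensen solution instead (one part 8 N formic acid to one part 1 N sodium formate), where cell blocks show no detectable decline over 24–48 hours.

For each protocol, fix known negative and low-positive tissue in formalin for 24 hours. Split them, give one half the longest decalcification, and keep the other acid-free. Apply SP347 and a negative reagent control to both. Newly stained negative tissue reveals false positives, probably detection background if the reagent control matches. A paler low-positive reveals under-scoring.

Map the vertebrae normally if both controls are stable. If not, leave membranous-only results indeterminate rather than negative, hold weak and negative scores too, and seek undecalcified or gently decalcified tumour from those deposits.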